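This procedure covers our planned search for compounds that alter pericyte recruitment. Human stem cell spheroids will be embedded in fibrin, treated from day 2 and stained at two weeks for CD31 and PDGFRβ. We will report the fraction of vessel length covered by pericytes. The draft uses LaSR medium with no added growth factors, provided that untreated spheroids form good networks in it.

Pericyte coverage depends on having vessels, and dosing starts before they exist. In one human line at least, DAPT prevents vessels with added VEGF and FGF2 but only thins and shortens them without, although control networks end up alike. Recruitment effects might also differ.

1. Test every compound with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, because either medium can hide effects.
2. Give each medium vehicle controls, which must form networks for comparison.
3. Score vessels before coverage, so that vessel loss is not called failed recruitment.
4. Advance hits from either medium.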